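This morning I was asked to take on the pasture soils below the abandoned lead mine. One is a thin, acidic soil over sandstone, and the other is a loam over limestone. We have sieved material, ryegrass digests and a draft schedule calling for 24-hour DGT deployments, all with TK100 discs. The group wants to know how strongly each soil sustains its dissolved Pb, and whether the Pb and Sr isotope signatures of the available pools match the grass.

I cannot get all of that from one resin. TK100 binds cations by releasing protons, and the resulting acidity seems to bring sorbed Pb into solution. The sampler would then be measuring a supply it helped create. I should allow for readings about three to ten times those of Chelex, with the sandstone soil probably worst affected. Limestone is no guarantee of safety. The essential change is to measure Pb resupply with Chelex.

First, I will deploy both resins on portions of each soil at equal moisture, temperature and duration, and measure Pb in the soil solution.

Second, I will elute the discs and find the bound mass from M = ce(Vlayer + Veluate)/fe. Here ce is the eluate concentration, the volumes belong to the binding layer and eluate, and fe is the recovery for that particular resin and eluate fraction.

Third, I will calculate cDGT = MΔg/(DAt), with diffusion layer thickness Δg, diffusion coefficient D, window area A and deployment time t. The resupply ratio is R = cDGT/csolution.

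Fourth, I will set the two ratios side by side. Anything above 1 points to mobilization once I have excluded measurement errors, although a smaller value can be inflated too. Where TK100 is clearly higher, my conclusion follows Chelex, and a ratio close to 0.2 means that resupply is limited. If a Chelex deployment fails, I can quote TK100 only as an upper limit. Borrowing a correction from the other soil would be wrong, since the excess depends on the soil.

Fifth, because acidification at the interface has not been directly established, I will measure pH there and in the bulk material, and determine each soil's acid buffering.

Finally, I will use TK100 for the ryegrass isotope comparison. Chelex collects Sr poorly, probably because other cations displace it. Pb isotope ratios should survive the mobilization, but support for that comes from isotopically uniform soils, so I will check that both resins agree here. I will not try to predict Sr concentrations in the grass.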